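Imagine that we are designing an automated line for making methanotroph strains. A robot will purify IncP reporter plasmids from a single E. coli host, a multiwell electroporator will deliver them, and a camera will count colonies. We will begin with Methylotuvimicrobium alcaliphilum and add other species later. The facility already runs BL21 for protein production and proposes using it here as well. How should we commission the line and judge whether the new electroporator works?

Commission the line with plasmid from TOP10F, and prove that DNA in an ordinary cuvette before you judge the machine. In M. alcaliphilum, a plasmid that gives you colonies from Dam⁺ Dcm⁺ TOP10F gives you nothing from C2523, which lacks Dcm, or from GM272, which lacks both Dam and Dcm. My own view is that the lost methyl groups account for it, although those strains differ in plenty of other ways.

Now, why should that make us uneasy about BL21? Nobody picks it for its methylation, but it naturally lacks Dcm, so it may well fail too. You could spend a month adjusting a perfectly good instrument. And the familiar rescue, switching to completely unmethylated DNA, backfires in this organism.

So first find out where every starting plasmid was grown, and prepare it afresh in TOP10F. On paper, DH10B ought to serve as well, while JM110 and INV110 raise the same worry as BL21. Next, wash your recipient cells in autoclaved Milli-Q water. Add 1 µg of DNA, pulse at 1.8 kV in a 1 mm cuvette, and give the cells 12 hours to recover. Plate the lot. A good result is a few tens of colonies, so a robot that spots only a small sample could miss them all. Once you have that benchmark, take the same DNA and cells to the multiwell instrument.

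What about new plasmids and the later species? There the answer could change. Electroporate TOP10-derived DNA into M. buryatense, a close relative, and you get no colonies. For each new pairing, make the plasmid in TOP10F and in the methylation-deficient host you have in mind. Run 1 µg of each side by side, three times, with a no-DNA control, and plate every cell. Assign the pairing to the host that keeps coming out ahead.

For our first run, then, we load the robot with TOP10F.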